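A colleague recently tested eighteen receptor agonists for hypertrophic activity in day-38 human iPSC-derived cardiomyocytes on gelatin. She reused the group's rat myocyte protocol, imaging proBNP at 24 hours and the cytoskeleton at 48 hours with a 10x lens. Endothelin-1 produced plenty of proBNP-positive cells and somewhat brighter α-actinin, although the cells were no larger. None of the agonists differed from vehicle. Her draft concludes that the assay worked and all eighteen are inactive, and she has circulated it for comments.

The conclusion needs transcript measurements for all eighteen agonists. In these human cultures, compounds that raise NPPA or NPPB mRNA two- to fivefold can escape both proBNP staining and 10x morphology. Endothelin-1 can induce NPPB roughly twentyfold, so seeing it proves only that the assay detects a very large response.

The lack of enlargement is no reason to reject her plates. Unlike rat myocytes, these cells may respond to endothelin-1 with unchanged size, about a fifth less detected fiber area and roughly a third brighter cytoskeletal staining.

I recommend the following work.

1. Use cells aged at least 30 days, establish nontoxic doses, and verify RNA yield if working in 96-well plates.
2. Apply every agonist for 24 hours without serum. Include vehicle, 100 nM endothelin-1 and 10 nM bryostatin-1, which represents the moderate responses at risk of being missed.
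3. Run quantitative PCR for NPPA, NPPB, ACTB and 18S. Both targets are needed because a weak agonist may move only one.
4. Average technical replicates. Calculate ΔCq as target Cq minus the mean of the two references, and fold change as 2^−(ΔCq agonist − ΔCq vehicle).
5. Repeat in four or five independent differentiations. Calculate confidence intervals on their ΔCq differences, then convert to fold changes.
6. Fix a threshold from vehicle variation, treating 1.5-fold as a starting value that still needs validation. Accept inactivity only when both controls respond and the upper limits for both genes are below it. Retest unclear cases.
7. Keep imaging as corroboration. Score perinuclear proBNP at 24 hours, with brefeldin A for the final three, and cytoskeletal intensity and area at 48 hours. Images may rule compounds out only if they reliably reveal bryostatin-1.

These imaging expectations rest on limited evidence. A pilot with sparser or older cultures, longer exposure or confocal volumes might reveal growth in her line. Transcripts alone would establish only hypertrophy-associated signaling. For now, the draft should say "no response detected by imaging."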